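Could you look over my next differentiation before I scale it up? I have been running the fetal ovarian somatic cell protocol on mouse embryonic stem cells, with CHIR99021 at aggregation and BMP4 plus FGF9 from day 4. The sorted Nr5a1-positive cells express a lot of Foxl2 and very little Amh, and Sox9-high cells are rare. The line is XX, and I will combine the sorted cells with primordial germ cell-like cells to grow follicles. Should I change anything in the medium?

Keep your medium as it is. High Foxl2 with little Amh is a problem when you want Sertoli-like cells from an XY line, and that calls for 20 μM IWR1 on day 4 to inhibit WNT. You are growing follicles with XX cells, so this fetal ovarian profile is exactly what you need, and WNT inhibition would work against it. Continue with 20 ng/mL BMP4 and 2 ng/mL FGF9 on day 4, harvest and sort on your normal schedule, confirm Foxl2 in the larger batch, and proceed to reaggregation.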